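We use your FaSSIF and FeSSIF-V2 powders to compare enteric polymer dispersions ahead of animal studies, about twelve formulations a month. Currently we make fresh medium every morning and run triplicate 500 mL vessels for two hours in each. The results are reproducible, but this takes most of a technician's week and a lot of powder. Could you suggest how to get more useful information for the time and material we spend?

I'd screen in duplicate at 20 mL and 37 °C, keeping the 500 mL triplicates for the best two or three formulations. That cuts screening medium from 36 liters a month to about one. Choose a dose at least twice crystalline solubility, and first confirm that three previously tested formulations rank the same.

Make medium once per two-day campaign from stock buffer, observing the 48-hour use period and FaSSIF's two-hour equilibration.

Spend the savings on a 30-minute acid stage before transfer into concentrated FaSSIF, which reveals early leakage and precipitation. Sample at 5, 15, 30, 60 and 120 minutes, and rank by area under the curve against a reference dispersion. Check final pH, since enteric polymers can acidify the medium.

For finalists headed into fed monkeys, add five-hour runs in FeSSIF-V2 at pH 5.0, 5.5 and 6.0. The usual 5.8 can hide stalled release at the acidic end of their intestinal range, especially with HPMCAS-HF. Failure to exceed crystalline solubility there, particularly with crystals in the residue, means food may lower and delay exposure.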